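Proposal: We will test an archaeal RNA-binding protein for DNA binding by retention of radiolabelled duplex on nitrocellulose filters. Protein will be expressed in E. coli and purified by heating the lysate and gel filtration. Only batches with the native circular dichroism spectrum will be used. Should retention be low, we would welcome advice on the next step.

Review: Misfolding in a foreign host is the obvious objection, but your spectral criterion largely answers it. What remains unexamined is everything else that enters the reaction with the protein. When an inhibitor comes in the same tube as the sample, signals fall, and pipetting more delivers more inhibitor. Nanopore sequencing preparations reportedly suffer this way when extra DNA extract brings in too much elution buffer.

I would suspect host RNA here, which could lower retention and lead you to call the protein RNA-specific. That is unproven for your system. However, bacterial RNA can remain with an RNA-binding protein after SDS boiling, SDS-PAGE and electro-elution, and obscure its DNA binding, probably by occupying the site. Heating gives no assurance of removing it.

Your next step should be parallel titrations of mock-incubated and RNase-treated protein. Start with 0.5 units of RNase A and 20 of T1 per 500 ng, for 30 minutes at 37°C. Filter DNA with RNase alone as well, since the enzyme could retain probe. Show that the treated protein remains soluble and lacks RNA on a stained gel. Should either check fail, try anion exchange or on-column urea washes with refolding.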